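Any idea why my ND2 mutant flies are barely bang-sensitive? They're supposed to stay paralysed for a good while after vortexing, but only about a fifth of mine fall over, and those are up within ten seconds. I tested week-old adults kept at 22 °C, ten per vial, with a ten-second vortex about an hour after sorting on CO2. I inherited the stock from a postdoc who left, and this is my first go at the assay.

Your flies are probably too young. Bang sensitivity in ND2 mutants develops with age, and a week at 22 °C is early. In order, I'd consider:

- Age and temperature may be limiting. Keep adults at 25 °C, flipping every two or three days, and test at about two, three and four weeks beside matched controls.
- Recent CO2 can blunt the response. Sort at least 24 hours ahead, then tip flies into empty vials without anaesthetic.
- The stock may have changed. The mutation is maternally inherited, so stray females or a cross in the wrong direction can lose it. PCR and sequence ND2 from several single flies while the others age.
- The vortex may be too gentle. Ten seconds is fine, but use full speed and press the vial down firmly.

For a quick answer this week, test the oldest flies you have after a day off CO2. Include a strong bang-sensitive mutant such as easily shocked if you can borrow one, since its failure would point to technique. Film about 50 flies per group, sexes separate, and score both the fraction paralysed and time to stand. Use each vial once, because flies become temporarily refractory.

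If old, sequence-confirmed flies still respond weakly, suspect accumulated suppressors. Backcross mutant virgins to control males for five or more generations, or request fresh stock.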